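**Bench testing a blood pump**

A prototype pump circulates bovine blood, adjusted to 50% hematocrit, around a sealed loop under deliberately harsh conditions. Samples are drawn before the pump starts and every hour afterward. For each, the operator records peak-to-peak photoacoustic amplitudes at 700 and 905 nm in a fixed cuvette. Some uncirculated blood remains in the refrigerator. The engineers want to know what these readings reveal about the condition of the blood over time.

A sealed loop conserves hemoglobin, which suggests that rupturing cells should leave the amplitude unchanged. In concentrated blood, however, near-infrared amplitude follows the cells that remain intact. Apparent hemoglobin declines by roughly 1% for each percent lysed, so the decline can serve as a measure of damage.

1. Divide each amplitude by incident fluence and gain.
2. Solve P = εHb·a + εHbO2·b at both wavelengths, using the extinction coefficients of deoxygenated and oxygenated hemoglobin. Apparent hemoglobin is T = a + b.
3. With T0 from the starting sample, calculate the lysed fraction as 1 − T/T0. Multiply the starting spun hematocrit by T/T0 to obtain intact hematocrit.
4. Mix uncirculated blood with its own clarified lysate to make standards spanning 0–30% lysis. Fit estimated against known lysis and correct the hourly values, since raw estimates tend to run high toward the top of that range.

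Support for this relationship is limited, so the standards must establish that it holds in bovine blood. Replicate them to find the detection limit, because a few percent lysis may be invisible. An independent total hemoglobin assay will exclude losses to deposits in the loop.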